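A small lesion often leaves some of the activity that it was meant to destroy, and the remainder spoils any argument that assumes a zero.

A splice-site mutation, for example, disturbs the processing of a transcript but spares its coding sequence. A protein reported missing in one cell type can then appear on a blot of another, possibly because some transcripts are still spliced into a usable form.

An edit at the start of a coding sequence can also leave protein, probably because translation begins further along. If the faint staining is dismissed as background, a healthy mutant seems to prove the protein unnecessary. Both doubts are settled by comparison with a verified deletion.

**Worked case**

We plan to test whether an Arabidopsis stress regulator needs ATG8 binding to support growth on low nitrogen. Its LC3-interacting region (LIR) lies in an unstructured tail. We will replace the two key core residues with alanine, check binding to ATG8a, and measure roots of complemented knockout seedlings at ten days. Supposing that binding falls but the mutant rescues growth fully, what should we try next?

Here too, most of the disabled element remains in place, and what remains may work. The surviving motif resembles the spared coding sequence, while ATG8a resembles the single cell type in which absence was checked. Other isoforms could sustain rescue, leading us to abandon a correct hypothesis.

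In a mammalian protein, a double-alanine LIR mutant can lose LC3B binding yet retain function and most partners among the six ATG8 paralogs, possibly through flanking contacts. In plants this is only a suspicion. Deleting the gene would not test it, because the protein's other activities must survive. Instead, remove the core and its C-terminal flank, initially −1 through +8, counting the aromatic residue as 0. Compare both mutants with wild type against the whole family, which in Arabidopsis means nine isoforms. Repeat the rescue with both, regarding a mutant as binding-deficient only if all its interactions fall sharply while abundance and localization stay normal.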